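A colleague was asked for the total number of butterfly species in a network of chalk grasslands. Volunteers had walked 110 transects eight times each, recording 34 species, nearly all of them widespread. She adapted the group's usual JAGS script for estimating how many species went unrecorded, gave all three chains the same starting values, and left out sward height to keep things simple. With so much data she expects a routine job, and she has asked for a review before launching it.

The script is a data-augmented occupancy model: it adds all-zero species and calculates richness N by summing inclusion indicators, with a Beta(0.001, 1) prior on inclusion. My main concern is the expectation of easy convergence. In this setup, nearly complete surveys produce the worst R-hat for N, beyond 1.5 and sometimes infinite, because their indicators seldom switch. Other samplers or parameterizations may behave differently. I recommend these changes.

1. Run a pilot and estimate the share of species overlooked. Simulate occupancy ψ and detection p from the community distributions, evaluate [1 − ψ(1 − (1 − p)^J)]^S with J = 8 and S = 110, and take the mean.

2. If that share is tiny, prepare for sticking that extra iterations may not cure. Replace the identical starts with none, half and all of the added species included, since three chains frozen at 34 would look deceptively exact. Read each trace of N, assess the hyperparameters separately because they often converge anyway, and state any continued sticking beside the estimate.

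3. If the share is above roughly 15–20%, take little comfort from a good R-hat. Sparse data tend to mix well while giving wide, often inflated totals, which indicate only that species may remain unfound.

4. Retain the beta prior, and use dnorm(0, 0.2), a standard deviation near 2.25, for the logit-scale community means. Both restrain absurd upper limits.

5. Take the range from the lowest sampled N to the ceiling, and enlarge the augmentation until its top tenth contains under 1% of draws. A known regional species pool is an alternative cap.

6. Refit with sward height and with other priors, because missing predictors can yield confident undercounts. Examine the fitted share of hard-to-detect species too. Exaggerating it raises N even with this coverage, and understating it lowers N. Almost undetectable species remain possible whatever the checks show.

Should the total prove unnecessary, modelling only the 34 recorded species will save considerable time.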